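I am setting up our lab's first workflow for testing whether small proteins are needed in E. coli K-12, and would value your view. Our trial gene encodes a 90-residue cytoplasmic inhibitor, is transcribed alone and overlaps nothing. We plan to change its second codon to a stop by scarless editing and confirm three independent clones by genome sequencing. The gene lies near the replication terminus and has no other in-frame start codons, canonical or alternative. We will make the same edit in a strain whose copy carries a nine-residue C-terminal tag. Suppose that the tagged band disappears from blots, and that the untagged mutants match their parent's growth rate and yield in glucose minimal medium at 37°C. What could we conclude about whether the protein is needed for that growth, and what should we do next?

My first reading is that the protein is dispensable under these conditions, but that depends on the mutants really lacking it and on nothing hiding its loss.

Could they still make it? Initiation downstream of the stop would be my main worry, especially since a short product could escape a blot, but there are no other in-frame starts. An intact second copy could also supply protein, but sequencing should reveal that as mixed reads at the edited codon.

The blot and the growth measurements come from different strains, so could the band vanish while the untagged mutant retains protein? The tag might alter stability, but both genes have the same initiation region and the same stop in the same context. Nine residues at the far end should not change termination at codon two, and the band in the tagged parent shows that the product is detectable. Readthrough might leave a trace in either strain. However, it is normally inefficient, and an inhibitor that acts by binding generally needs amounts comparable to its target, so a trace is unlikely to sustain full function.

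Could something else mask a defect? Suppressors would have had to arise in three independent clones and escape sequencing in each. Effects on neighbours are implausible because the gene is transcribed alone and overlaps nothing. Its RNA may persist and retain some function, but the question concerns the protein. Protein inherited from before the edit will have been diluted away during colony growth.

None of these alternatives holds up well. I would conclude, with high confidence, that the protein is not needed for normal growth rate or yield in glucose minimal medium at 37°C, within the precision of your measurements. That leaves open a role in other conditions. I would record that result and take the workflow, as designed, to your next gene.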